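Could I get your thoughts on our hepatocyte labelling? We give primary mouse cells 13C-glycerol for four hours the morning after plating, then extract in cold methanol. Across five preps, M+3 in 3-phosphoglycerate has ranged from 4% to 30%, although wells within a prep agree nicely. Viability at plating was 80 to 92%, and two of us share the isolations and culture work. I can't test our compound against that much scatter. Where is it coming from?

My best bet is that the preps differ in how much unlabelled carbon dilutes the tracer, especially from glycogen. Agreement between wells makes random extraction or instrument error unlikely. In order, I'd consider these:

- Glycogen varies with the mouse's feeding state and overnight glucose and insulin. Fix the isolation time and overnight medium, then try one to two hours without glucose or insulin before labelling.
- You two may change the medium differently, leaving different amounts of glucose and lactate. Agree on two warm washes and one serum-free labelling recipe, and quench equally fast, since 3-phosphoglycerate turns over in seconds.
- Denser cultures may exhaust the glycerol within four hours. Check the spent medium, and shorten labelling or add more tracer if most has gone.
- Cell function can vary despite good viability, so standardise attached density and hours since plating.

First, plot your five results against operator, feeding state and density. Then check glycerol 3-phosphate M+3, if you recorded it. Steady labelling there points to downstream dilution, whereas matching scatter suggests tracer supply or uptake. Next prep, split the cells between you and measure glycogen in spare wells, which will help separate handling from biology.

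You can test the compound meanwhile. Put vehicle and compound on every plate and analyse within-prep ratios, with each mouse as one replicate.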